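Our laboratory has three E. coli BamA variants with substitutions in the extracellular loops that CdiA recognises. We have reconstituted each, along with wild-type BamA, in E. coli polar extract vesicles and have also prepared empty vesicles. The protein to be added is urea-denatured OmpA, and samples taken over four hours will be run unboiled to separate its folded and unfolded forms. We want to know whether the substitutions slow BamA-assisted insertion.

**Suitability of the lipid.** Polar extract is a problem when the readout is CdiA insertion and self-cleavage. CdiA appears to dock on BamA and enter the membrane by itself, and that reaction needs a permissive lipid such as DMPC. Here the substrate is OmpA, and no CdiA is present. We are measuring BamA's own barrel-folding activity, which extract supports while keeping unassisted folding low. We will therefore use the vesicles as prepared.

**Measurement.** We will match BamA and lipid concentrations across reactions, start each by diluting OmpA from urea, and hold all tubes at the same temperature. For every time point we will calculate folded/(folded + unfolded) from the band intensities. A boiled sample will identify the unfolded band, and empty vesicles will show how much folds without help.

**Comparison.** We will estimate initial folding rates, subtract the empty-vesicle rate, and express each variant relative to wild type, with uncertainty taken from independent reconstitutions. A reproducibly lower rate at equal amounts of folded BamA will be read as impaired folding assistance.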